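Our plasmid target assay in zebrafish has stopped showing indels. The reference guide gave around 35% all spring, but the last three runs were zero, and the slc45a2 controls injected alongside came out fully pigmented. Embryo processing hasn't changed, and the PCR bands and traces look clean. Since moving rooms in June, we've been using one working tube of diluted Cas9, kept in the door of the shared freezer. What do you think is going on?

Your working tube of Cas9 has most likely lost activity. The slc45a2 controls failed too, which points to something shared by both injections, and diluted Cas9 copes badly with repeated thawing and the temperature swings of a freezer door.

Test it in one morning by splitting a clutch and injecting slc45a2 guide with either the old tube or fresh Cas9 from properly stored stock. Use a fresh guide aliquot for both, assemble about 5 µM RNP for five minutes at 37°C, and inject 1 nl at the one-cell stage. If only the fresh Cas9 gives pale embryos at 48 hours, you have your answer. For a same-day check, digest a target amplicon with each preparation.

If both fail, suspect RNase in shared water or buffer, or stocks that warmed during the move, and replace those. If the RNP cuts in a tube but not in embryos, recalibrate your drop size in oil, since the injector settings may have changed.

From now on, keep concentrated Cas9 in single-use aliquots at −80°C, or the glycerol stock at the back of a −20°C freezer without automatic defrost, and dilute on the day. Once the reference guide is back near 35%, retest any guides from those three runs.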